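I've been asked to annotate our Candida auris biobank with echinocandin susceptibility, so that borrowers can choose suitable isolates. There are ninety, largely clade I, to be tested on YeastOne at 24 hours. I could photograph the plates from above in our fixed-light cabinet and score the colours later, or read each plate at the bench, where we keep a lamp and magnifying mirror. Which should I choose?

Uneven lighting is the standard objection to photographs, but the cabinet deals with that.

What bothers me is that I would be keeping only an indirect sign of the thing I need. The colour records metabolic work, and a population that has barely expanded can still do plenty of it. When only that sign is saved, nobody can go back and distinguish active cells from multiplying ones.

My pictures would preserve pinkness well and the amount of growth on the well bottoms poorly. That matters for caspofungin, since wild-type C. auris can give a completely pink row while inhibited, and FKS1 mutants give completely pink rows too. I could end up lending ordinary isolates to people who had asked for resistant ones.

So I'll read at the bench. Caspofungin rows with a colour change get the first purple or blue well. For those without one, I'll put the plate over the mirror and find the lowest concentration where growth is down by about 50% against the drug-free control. The catalogue will state which endpoint I used. Since that judgement is subjective, a colleague and I will first validate it blind on sequenced isolates, with reference MICs.

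No resistance annotation will rest on caspofungin alone. I'll score micafungin and anidulafungin by colour, and list anything above 0.25 mg/L for either as a suspected FKS1 mutant, pending sequencing.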